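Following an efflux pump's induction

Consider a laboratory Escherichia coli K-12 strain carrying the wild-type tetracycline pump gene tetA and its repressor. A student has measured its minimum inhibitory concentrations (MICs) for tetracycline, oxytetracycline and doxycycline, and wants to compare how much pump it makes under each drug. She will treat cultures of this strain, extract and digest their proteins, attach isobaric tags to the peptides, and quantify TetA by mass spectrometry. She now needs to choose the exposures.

Use the measured MICs to set a subinhibitory dose series for each drug, monitor growth, and compare TetA abundance with that in untreated cultures. Extra validation is needed when living cells depend on a tagged resistance protein, because the tag may weaken protection against one analogue while sparing another. Parent, tagged and knockout strains must then be compared on every drug. Here the tags are attached after extraction, so they cannot affect resistance. The cells meet each antibiotic with their normal pump, and the existing MICs apply directly.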